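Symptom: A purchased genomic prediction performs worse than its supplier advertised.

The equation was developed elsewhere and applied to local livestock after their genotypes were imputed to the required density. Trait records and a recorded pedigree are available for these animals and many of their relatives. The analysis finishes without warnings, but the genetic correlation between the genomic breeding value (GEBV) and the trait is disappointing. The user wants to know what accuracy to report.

Likely cause: Check whether the GEBV's residual variance was fixed at or near zero. That setting looks sensible for a sum of marker effects. In practice, errors in genotypes, imputation and parentage add variation that the pedigree cannot explain, and estimated GEBV heritability can fall to around 0.4. Counting independent noise as genetic should multiply the correlation by about the square root of that heritability, which at 0.4 removes over a third. Suppressing a positive residual covariance should push the answer upward, so a pleasing result also deserves checking.

Diagnosis: Run every equation's GEBV separately as mean + animal + residual. With several hundred animals, allow for a standard error of about 0.1 on heritability. A clear shortfall from one calls for an audit of sample labels, parentage and imputation, although weak relatedness may contribute.

Remedy:

1. Remove training animals' records. Retain ungenotyped relatives' phenotypes and three or more pedigree generations.
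2. Use bivariate REML to combine the GEBV model with trait = fixed effects + animal + residual. Specify genetic covariance as G ⊗ A, where G is unstructured and A holds pedigree relationships.
3. Free both residual variances. Free their covariance too, unless no animal has both observations. This is the essential repair.
4. Initialise with single-trait variances and small covariances, putting at least 5% of GEBV variance in its residual. Impose only positive definiteness.
5. For weights, even after weaning, include maternal genetic and permanent environmental terms if estimable. Expand G to include direct–maternal and GEBV–maternal covariances.
6. Compute accuracy as cov(a,g)/√[var(a) × var(g)], using the direct additive effects for trait (a) and GEBV (g). Quote it with GEBV heritability and standard errors.

Afterwards: A GEBV residual that converges to zero may be fixed near zero, with the residual covariance removed. Otherwise, report the free fit. The predicted biases rest on theory, so compare the constrained fit to see their effect locally. If accuracy stays poor or erratic, question the data and the equation's suitability.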